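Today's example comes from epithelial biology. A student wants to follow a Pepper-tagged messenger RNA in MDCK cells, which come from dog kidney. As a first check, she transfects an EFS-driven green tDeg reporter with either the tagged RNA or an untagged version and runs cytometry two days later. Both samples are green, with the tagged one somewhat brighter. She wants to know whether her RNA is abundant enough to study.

A quick reading would say that her RNA is scarce, and that could be quite wrong. Look at the control. Those cells have no Pepper, so why are they green? The reporter stays dark only while degradation keeps pace with synthesis. Make too much, and even plentiful RNA produces a small ratio. Make too little, and you run short of signal.

You may object that EFS is only a moderate promoter. Yet in transient HEK293T work, you should expect it to give a bright control and about twofold activation. UbC gives something like tenfold and the weaker miniCMV about sixfold. The support for those numbers is narrow, covering a four-copy reporter at one day, and overload is the likely explanation rather than a measured fact. She must find the right level in her dog cells.

First, she builds UbC and miniCMV versions. Cutting the EFS DNA dose might also work, but she would have to show it.

Second, she tests each with and without circular Pepper at two days, keeping aptamer expression comparable across promoters.

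Third, she divides mean fluorescence with the aptamer by mean fluorescence without it, stating whether she subtracted autofluorescence, which pushes the ratio up. She chooses the highest ratio that leaves the control nearly dark and the signal usable.

Fourth, she checks the degron against a reporter lacking tDeg under the same promoter. About nine tenths of the fluorescence should disappear, and blocking the proteasome with MG132 should return part of it. If a correctly built reporter still glows, she compares transcripts by qRT-PCR and goes weaker.

Finally, if she needs more light, she makes each molecule brighter, for instance with twelve split-GFP units. If her target is nuclear, she adds an N-terminal nuclear localization signal. Now she can return to her messenger RNA and ask whether there is enough to see.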